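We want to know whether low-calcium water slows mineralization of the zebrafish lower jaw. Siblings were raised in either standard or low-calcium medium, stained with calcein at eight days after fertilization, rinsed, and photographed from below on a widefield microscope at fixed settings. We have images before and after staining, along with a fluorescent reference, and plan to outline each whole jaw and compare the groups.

The calculation follows from where the light originates. The mean intensity in a jaw outline is approximately:

I = background + k × (autofluorescence + labeled mineral + labeled skin)

Here k represents illumination and detector sensitivity.

The skin term matters from about four weeks of age, when the jaw carries breeding tubercles. Their dead, keratinized caps take up calcein, lose that signal within a day when shed, and stain again after 7–14 days. Such a changing term cannot be subtracted away, so it has to be excluded by depth or position.

These fish are eight days old. They have no tubercles yet, so the term drops out and the whole-jaw outline is appropriate.

Subtracting nearby background removes the first term, and dividing by the reference cancels k:

F = (mean jaw − mean background) / mean reference

Autofluorescence appears in both images, which leaves:

Uptake = F after staining − F before staining

Go ahead with the planned outlines, calculate uptake for each larva, and compare the two media.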